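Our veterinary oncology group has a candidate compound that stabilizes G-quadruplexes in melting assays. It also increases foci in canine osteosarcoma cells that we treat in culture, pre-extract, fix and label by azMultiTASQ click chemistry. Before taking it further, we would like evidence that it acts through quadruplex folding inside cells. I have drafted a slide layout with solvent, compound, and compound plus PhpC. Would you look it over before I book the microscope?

Put a PhpC-only chamber on every slide, and use it as the reference for the combination. Although PhpC destabilizes quadruplexes, it can increase foci with your labelling procedure, modestly in nuclei and around fourfold or more in cytoplasm. The combination might therefore look no lower than your compound alone, and you could discard a candidate that works as intended. This behavior is not established for dog cells, so record PhpC over solvent as a result in itself.

Pretreat with 20 µM PhpC for an hour, then add your compound for four hours at its lowest reliably active, subtoxic dose. Tally the two compartments separately with constant thresholds, masking nucleoli.

For each biological replicate, work out two fold changes: compound over solvent, and combination over PhpC. The first should be well above one. Divide the second by the first, and test across replicates whether the log of that quotient is negative. Before claiming suppression, make sure that the compound also adds fewer foci per cell on the PhpC background and that neighboring spots remain distinguishable.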